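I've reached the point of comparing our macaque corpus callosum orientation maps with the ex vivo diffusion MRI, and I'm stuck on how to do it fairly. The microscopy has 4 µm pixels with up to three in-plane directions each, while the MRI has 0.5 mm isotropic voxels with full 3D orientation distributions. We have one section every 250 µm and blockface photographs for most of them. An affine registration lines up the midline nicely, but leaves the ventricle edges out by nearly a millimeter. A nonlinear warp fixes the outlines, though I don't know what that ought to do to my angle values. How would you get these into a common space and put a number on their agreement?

I would compare them in each section's plane at MRI resolution. Stack the blockface photographs, register the MRI to that volume in 3D, and warp each section to its photograph in 2D, using neighbors where photographs are missing. Drive registration with anatomy rather than orientations, and check it on independent landmarks.

Keep the nonlinear warp, but let it turn your angles. Convert each direction to a unit vector, multiply by the local Jacobian of the forward transform, and renormalize. Reorient the MRI distributions too, as MRtrix's mrtransform can. Test everything with a known 30° rotation to catch sign errors and inverted warps.

Pool the microscopy directions within each voxel, about two sections' worth, into 5° bins over 180°, splitting each pixel's weight among its directions. Project the MRI distribution onto that plane, smooth the microscopy to similar angular resolution, and normalize both. Analyze voxels with fibers more than about 45° out of plane separately, and exclude those touching the ventricles.

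Report the median absolute angle between matched peaks (0° to 90°), the fraction within 15°, and the number of unmatched peaks, adding Jensen-Shannon divergence for whole distributions. Bootstrap by animal, or by blocks of sections for a single brain. Because callosal fibers are so uniform, show that agreement beats shuffling voxels within the callosum, and shift the registration by one voxel to test its sensitivity.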